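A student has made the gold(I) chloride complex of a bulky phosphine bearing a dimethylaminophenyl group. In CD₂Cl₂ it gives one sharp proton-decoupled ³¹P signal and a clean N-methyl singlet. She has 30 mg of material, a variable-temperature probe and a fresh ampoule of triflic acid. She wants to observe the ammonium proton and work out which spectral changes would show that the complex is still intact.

Start from where the proton can go. Nitrogen has a free lone pair, whereas phosphorus can accept a proton only after releasing its metal. The spectrum therefore depends on how easily the metal leaves.

Silver chloride leaves readily, because the Ag–P bond is labile and AgCl precipitates. Triflic acid can then give a phosphonium salt even in the cold. That situation calls for cold HCl, whose chloride apparently holds silver on the ligand as a soluble dichloroargentate.

This complex contains gold, which binds phosphorus much more firmly. Extra chloride is unnecessary, so the usual strong acid with a weakly coordinating anion is appropriate.

Record cold reference spectra, add one equivalent of triflic acid to the chilled solution, and acquire again at the same temperature. Positive charge on nitrogen deshields nearby protons, so expect a downfield N–H and a downfield move of the N-methyl signal. Phosphorus keeps its bonding partners, so its signal should stay in the coordinated region, with no large P–H splitting when proton decoupling is off. Gold gives no resolved coupling, so a singlet is normal.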